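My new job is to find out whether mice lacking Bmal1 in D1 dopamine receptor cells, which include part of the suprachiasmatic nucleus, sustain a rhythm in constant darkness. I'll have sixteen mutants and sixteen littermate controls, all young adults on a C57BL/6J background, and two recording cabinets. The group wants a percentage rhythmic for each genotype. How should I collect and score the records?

Strain differences would be most people's first concern, but littermates on one background take care of those.

I'm more uneasy about giving a single percentage for a clock that may be only partly disabled. A borderline rhythm can earn a yes from one measurement and a no from another, or a yes this week and a no later on.

My habit would be to choose wheels for their crisp records. If running faded while other rhythms carried on, I'd overstate the damage by declaring the mice arrhythmic. If I stopped after a fortnight, I could miss the fading altogether.

That can happen when Bmal1 is deleted in vasopressin neurons. A weak home-cage rhythm usually remains, while wheel rhythms mostly vanish after 10–20 days in darkness. There's no established explanation, and other labs' results are uneven, so I can only suspect it in my line. Still, I can't assume that wheels will bring out whatever rhythm is left.

To check, I'll put motion sensors over every cage, give wheels to half of each genotype, and spread the groups across both cabinets. Darkness will last 28 days. Each mouse gets chi-square periodograms for the first and fourth weeks, and I'll read its actogram to date any breakdown. Before accepting a loss, I'll make sure that controls pass on seven days of data and that the mutant is still active enough to score. The group will get a percentage for each readout, housing condition and window.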